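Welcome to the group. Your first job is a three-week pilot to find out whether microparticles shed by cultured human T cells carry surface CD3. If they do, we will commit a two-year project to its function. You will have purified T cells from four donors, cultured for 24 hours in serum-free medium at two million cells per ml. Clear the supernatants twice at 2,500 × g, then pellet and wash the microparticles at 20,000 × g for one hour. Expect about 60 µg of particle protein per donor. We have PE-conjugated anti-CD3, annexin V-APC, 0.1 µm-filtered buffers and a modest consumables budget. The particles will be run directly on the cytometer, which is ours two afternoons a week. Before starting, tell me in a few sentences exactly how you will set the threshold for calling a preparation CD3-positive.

The usual gate sits at the 99th percentile of an isotype control. That works for cells, which are far larger than antibody aggregates and carry tens of thousands of CD3 molecules. A microparticle might carry only a handful, while a PE antibody aggregate can match its size and outshine it. An isotype has its own aggregate content and stickiness, so our verdict could depend on which control vial we bought. Filtered buffers do not fix that, because aggregates arrive with the antibody.

Serum particles are little concern in this medium, and purified T cells leave few other cellular sources. Would annexin V gating be enough? It should exclude most free aggregates, but not antibody stuck nonspecifically to a particle or passing the laser alongside one. Antibody in buffer alone would also miss that sticking, and detergent would dissolve specifically and nonspecifically stained vesicles alike. I therefore need the same antibody on comparable particles that lack CD3, which a borrowed B cell line could supply cheaply. Their stickiness may differ somewhat, so a two-year commitment deserves independent evidence, and 60 µg leaves enough for a blot.

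I will set the PE gate at the 99th percentile of annexin-positive B cell particles, prepared identically and run the same afternoon at matched particle concentration with the same anti-CD3 mix. A preparation will count as positive if at least 5% of its annexin-positive events exceed that gate, a working margin fixed in advance. I will spin the antibody before staining to reduce aggregates, and blot about 20 µg of each preparation for CD3ε beside the B cell particles, since flow indicates surface exposure while the blot checks identity. Agreement in at least three donors would make me fairly confident in recommending the project, whereas negative flow would mean only that surface CD3 is below our detection limit.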